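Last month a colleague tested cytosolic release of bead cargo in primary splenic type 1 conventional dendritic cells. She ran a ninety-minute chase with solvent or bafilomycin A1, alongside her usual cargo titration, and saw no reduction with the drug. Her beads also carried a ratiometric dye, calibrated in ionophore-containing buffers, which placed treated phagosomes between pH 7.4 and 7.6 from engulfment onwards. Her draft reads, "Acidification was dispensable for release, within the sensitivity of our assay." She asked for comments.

Keep the sentence as written. A null bafilomycin result needs narrower wording when treated phagosomes might still turn slightly acidic, since a small drop could be enough to release cargo. Evidence on how often that happens is inconsistent, so look at the pH in the cells concerned. Her calibrated values never fell below 7.4, which rules out leftover acidity as the explanation. She has no need to add ammonium chloride to make this claim, and her wording already acknowledges the detection limit. The draft can go forward.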